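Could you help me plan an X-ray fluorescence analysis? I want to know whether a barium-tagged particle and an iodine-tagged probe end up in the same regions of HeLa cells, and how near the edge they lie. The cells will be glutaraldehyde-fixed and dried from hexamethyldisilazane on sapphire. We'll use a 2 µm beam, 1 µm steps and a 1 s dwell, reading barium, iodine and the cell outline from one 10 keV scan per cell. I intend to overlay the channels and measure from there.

Your direct overlay is the right approach. The time to worry is when an outline taken at 5 keV is combined with a separate label map at 14–15 keV. Cells prepared like yours can appear to shrink during the 5 keV scan, so surface label recorded later may look internal. Results on that differ between labs, and anyone using both energies should check their setup and meanwhile take the label first, as a workable if unproven precaution.

You will read everything from one 10 keV scan. The signals at each pixel are collected simultaneously, so they stay aligned even if the cell changes size. You have no scan order to choose.

1. Frame each cell with a margin of bare sapphire, so that you have both the entire edge and a background region.

2. Run the scan at your planned settings and save the full spectrum at every pixel.

3. Fit the spectra to extract the channels. Barium and iodine have L lines close together, so fit both line families. Simple energy windows can let one element leak into the other and mimic colocalisation.

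4. Estimate background from the bare region, and draw each cell's boundary using the same threshold rule throughout.

5. Overlay barium, iodine and the outline on their shared pixel grid. They need no marker alignment or rescaling.

6. For each cell, calculate the fraction of barium signal in iodine-positive pixels and the converse. Then measure the distance from each labelled region to the boundary, treating cells as your units of observation.

7. Interpret distances with your beam size in mind. Features closer than about 2 µm will blur together, and each map is a projection through the cell's thickness.

Go ahead with the single 10 keV scan and overlay the channels as recorded.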